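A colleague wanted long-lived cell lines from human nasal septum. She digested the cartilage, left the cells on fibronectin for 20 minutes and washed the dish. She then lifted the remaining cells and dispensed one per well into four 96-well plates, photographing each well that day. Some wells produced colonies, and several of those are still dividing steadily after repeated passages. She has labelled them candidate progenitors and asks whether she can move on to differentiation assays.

She can, and her label is appropriate.

The concern with septal cartilage arises when everything that sticks is grown together and called a progenitor population. About half of a fresh digest can attach, which overwhelms flask estimates borrowed from joint cartilage. After culture, that mixture resembles unattached and unsorted cells in growth and standard stem cell markers, and it has shown no matrix benefit over unsorted cells.

Here, each culture began as one cell in its own well. The number of wells fixed the space required, and her claim rests on the continued proliferation of individual clones. Neither depends on attachment being rare, so the ordinary cloning workflow applies.

1. File the first photograph of each chosen well with that clone's record to document its origin.
2. Continue to passage the clones separately, using a consistent density and medium.
3. At each passage, calculate population doublings as log₂(cells harvested ÷ cells seeded). Plot the running total against time, and retain clones that keep dividing.
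4. Freeze stocks of each retained clone before committing cells to assays.
5. Induce bone, fat and cartilage differentiation at comparable passages, with uninduced controls for each clone.
6. Assess cartilage formation in three-dimensional culture by glycosaminoglycan content, matrix staining, and type I and type II collagen.
7. Report each clone individually, and repeat the isolation with further donors before generalising.

Laboratories have had mixed results with cells isolated on fibronectin, so those repeats will be her check on how reliably the procedure works in her hands. The lack of a demonstrated benefit in bulk cultures does not rule out useful individual clones, and nothing in her work needs to be redone.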